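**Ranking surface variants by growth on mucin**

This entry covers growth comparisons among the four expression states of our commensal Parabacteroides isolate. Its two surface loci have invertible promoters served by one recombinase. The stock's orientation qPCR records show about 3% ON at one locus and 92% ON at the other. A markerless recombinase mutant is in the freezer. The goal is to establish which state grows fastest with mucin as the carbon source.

1. Express the recombinase from a replicating plasmid in the frozen mutant. Further deletions would mostly repeat the dominant state, whereas plasmid expression can lift that bias.
2. Maintain selection until PCR shows both orientations abundant at each locus. Check this, because the evidence covers only one recombinase.
3. Passage without antibiotic and confirm plasmid loss, which fixes each clone's state.
4. Type clones and retain several stable isolates per combination, since ranking requires all four.
5. Check settling before comparing mucin growth curves, because clumping distorts optical density.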